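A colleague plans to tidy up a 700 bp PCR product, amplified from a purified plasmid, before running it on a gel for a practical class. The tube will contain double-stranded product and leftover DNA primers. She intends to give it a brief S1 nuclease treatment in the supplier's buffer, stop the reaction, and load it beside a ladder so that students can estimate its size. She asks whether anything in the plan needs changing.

The plan is sound. S1 strongly prefers single-stranded nucleic acid, so under the supplier's recommended conditions it will degrade the primers and leave the duplex to run at its expected size.

There is a job for which the choice between single-strand nucleases matters a great deal. When Arabidopsis genomic DNA is prepared for R-loop sequencing with the S9.6 antibody, an overnight digest with S1 at 5 U per 100 µl yields maps that resemble restriction-based maps much less than mung bean nuclease maps do. Someone replacing restriction enzymes in that workflow should choose mung bean nuclease.

Her sample, however, is a PCR product with DNA primers. It has no RNA:DNA hybrid to preserve, and nothing will be immunoprecipitated or mapped. The poorer performance of S1 in R-loop mapping gives her no reason to buy another enzyme or add a comparison.

She should use the recommended amount of S1 for the recommended time, stop the reaction with EDTA, and run the gel as intended.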